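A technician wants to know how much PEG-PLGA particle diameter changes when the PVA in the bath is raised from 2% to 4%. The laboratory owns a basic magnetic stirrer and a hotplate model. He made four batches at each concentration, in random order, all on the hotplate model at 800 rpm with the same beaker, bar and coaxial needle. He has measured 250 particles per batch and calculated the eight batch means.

The usual approach is to compare the groups' batch means directly, and its flaw is that it credits the formulation with anything else that differed between them. Whether that matters follows from how the sizes arise.

Droplets break up according to the liquids' properties and the agitation they receive, so for each batch:

log(mean diameter) = formulation term + stirrer term + batch error.

The difference between groups therefore includes any difference in their stirrer terms. When groups come from different models, that alone can move diameter by roughly a third, even at equal rpm and with tight replicates.

Here, all eight batches came from the hotplate model, with identical speed and fittings. The stirrer term is common to both groups and cancels, leaving formulation and batch error. The direct comparison is right.

Take the natural log of each batch mean, and let d be the 4% average minus the 2% average. With pooled standard deviation s, the 95% interval is d ± 2.45 × s × √(1/4 + 1/4). Exponentiate d and both limits to report the diameter ratio for this setup.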